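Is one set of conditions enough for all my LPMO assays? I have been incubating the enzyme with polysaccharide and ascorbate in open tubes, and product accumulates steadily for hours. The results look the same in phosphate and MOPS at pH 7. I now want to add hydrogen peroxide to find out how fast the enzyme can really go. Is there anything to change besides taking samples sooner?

Yes, you need to repeat the buffer comparison with peroxide present. Your open tubes were probably limited by slow H₂O₂ generation, which can understate capacity a hundredfold or more. At that pace, even badly inhibited copper reduction keeps up.

For certain LPMOs, phosphate cuts the reduction rate to about a tenth and brings on earlier inactivation once peroxide drives turnover. This rests on very few enzymes at one pH, so yours needs its own test.

Start with 100 µM ascorbate, 50–100 µM H₂O₂ and about 50 nM enzyme in phosphate, MOPS and Bis-Tris, matching pH and temperature. Follow whole curves by electrode or rapid quenching, and answer three questions.

1. Do the initial slopes differ? They may agree when accessible substrate is plentiful.
2. Does one reaction stop sooner? If fresh enzyme consumes the leftover peroxide, the original enzyme was inactivated.
3. Does a gap open as you lower ascorbate or substrate? That suggests re-reduction has become limiting, which is when its inhibition costs product.

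Give rate and total turnover separately for each buffer.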